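How can a cell lose a useful protein and seem none the worse?

Human cells depleted of the export protein SEC23A deliver small amounts of cargo to their surface at nearly the usual rate. With plenty of cargo, delivery clearly slows. A related protein probably copes with light traffic alone.

A mould without the regulator LaeA still makes certain compounds on rich agar, possibly through another activating route. On leaner agar those compounds disappear, so someone using only the rich recipe would miss their dependence on LaeA.

In both cases, the size of the defect depends on where you look.

Exercise

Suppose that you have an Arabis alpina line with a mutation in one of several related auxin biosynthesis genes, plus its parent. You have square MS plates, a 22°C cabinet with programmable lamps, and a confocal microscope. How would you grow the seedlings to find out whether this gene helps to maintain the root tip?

Solution

The growth conditions are still open, and a convenient choice could let a partial deficiency pass unnoticed. The mutated gene corresponds to SEC23A or LaeA, and flat plates under steady light may correspond to sparse cargo or rich agar. Healthy tips there could wrongly suggest that the gene is unnecessary.

Neither parallel tells you which conditions to choose, and neither justifies starving the plants. That knowledge comes from Arabidopsis, where three dark days followed by four in continuous light, on vertical plates, give the mild auxin mutant wei8 disoriented roots and degenerating meristems. Horizontal plates reveal far less. The cause is unknown and the evidence limited, so treat this as a trial for Arabis.

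Run that schedule on both upright and flat plates, including Arabidopsis wild type and wei8. Photograph the undisturbed roots, stain the tips with propidium iodide, and report the fraction of degenerated meristems separately for each orientation.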